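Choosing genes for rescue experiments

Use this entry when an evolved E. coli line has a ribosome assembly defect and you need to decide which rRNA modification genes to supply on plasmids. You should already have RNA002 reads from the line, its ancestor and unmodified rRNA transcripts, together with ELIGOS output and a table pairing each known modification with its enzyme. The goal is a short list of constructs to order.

Some fully modified rRNA positions produce no nanopore call, and two positions carrying the same modification can behave differently. Ordering a gene for every uncalled site therefore wastes about five constructs, while ignoring a whole chemical class can discard the gene you need.

1. Analyse the ancestor exactly as you analyse the line, and mark each site it reveals. This step largely decides the order. Expect to see 23S m6A2030 and to miss m6A1618, m4Cm1402 and the m5C sites at 16S 967, 16S 1407 and 23S 1962. Findings elsewhere are mixed, so check these expectations against your ancestor.
2. Begin with an odds ratio of 2.5 or more and an adjusted P of 0.00001 or less, then tune on known ancestral sites, because suitable cutoffs vary. The odds ratio divides the native error-to-correct ratio by the transcript's.
3. Search about five nucleotides to each side, because errors spread. The m3U1498 signal, for instance, can sit five bases upstream.
4. Shortlist an uncalled site only if it is well covered and called in the ancestor. Label the others undetermined, since their silence says nothing about the enzyme. A missing A2030 call thus normally puts rlmJ on the list, whereas a missing A1618 call gives no reason to order rlmF.
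5. Compare the three error rates at each shortlisted site, because a call can vanish by narrowly failing a cutoff. Keep sites that fall to the transcript's level or partway towards it, which suggests loss or reduction. Drop those that stay at the ancestral level.
6. Sequence each remaining gene and its promoter to look for a cause. Confirm the change by oligonucleotide mass spectrometry or, for m6A, SELECT, ideally beside a knockout, because error rates are only semiquantitative.
7. Order constructs for the confirmed changes, and test whether they restore both modification and assembly. If rescue fails, examine the undetermined sites by mass spectrometry, since sequencing has not cleared them.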